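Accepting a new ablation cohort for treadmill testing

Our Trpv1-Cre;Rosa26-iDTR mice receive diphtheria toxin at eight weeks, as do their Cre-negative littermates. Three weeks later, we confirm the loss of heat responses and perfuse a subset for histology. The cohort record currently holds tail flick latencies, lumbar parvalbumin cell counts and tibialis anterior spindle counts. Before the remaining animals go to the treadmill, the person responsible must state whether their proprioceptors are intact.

These counts reflect a targeting event that began before birth. Cre permanently switches on the toxin receptor in cells that express Trpv1, including embryonic proprioceptors that supply back muscles and contact the median motor column. Dosing adults therefore still puts those cells at risk. Limb proprioceptors express different genes and cannot stand in for them. Complete these steps in both genotypes.

1. Keep T6-T9 ganglia separate from L3-L4. This choice matters most, because overall loss is subtype share multiplied by fraction killed. Back-type shares are roughly 60% and 10%, respectively, so killing half gives a 30% thoracic deficit but an easily missed 5% lumbar deficit.
2. Count cells positive for both parvalbumin and Runx3 in each ganglion. Parvalbumin alone includes some cutaneous mechanoreceptors.
3. Label matched regions of erector spinae and tibialis anterior for VGLUT1 and neurofilament. Record total innervated spindles and tendon organs, since a percentage ignores any that are absent altogether.
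4. Label thoracic and lumbar cord for VGLUT1 and ChAT. Tally boutons on cell bodies and proximal dendrites by motor column. Lumbar sections provide an internal comparison because they hold both median (back) and lateral (limb) columns.
5. Resolve doubtful counts by combining parvalbumin with in situ hybridization. Tox marks back, C1ql2 abdominal, and Gabrg1 plus Efna5 limb types. Try the probes on adult controls first, as their validation covers embryos and newborns.
6. Measure the labeled fraction of proprioceptors at each level in a Cre reporter cross. This estimates the expected loss, which adult TRPV1 staining cannot do.

Record sparing only when back and limb measures both match controls. The extent of killing and its effect on posture are not established, so neither should be assumed. If back endings and median column boutons are reduced, flag trunk proprioception as a possible contributor to any treadmill finding.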